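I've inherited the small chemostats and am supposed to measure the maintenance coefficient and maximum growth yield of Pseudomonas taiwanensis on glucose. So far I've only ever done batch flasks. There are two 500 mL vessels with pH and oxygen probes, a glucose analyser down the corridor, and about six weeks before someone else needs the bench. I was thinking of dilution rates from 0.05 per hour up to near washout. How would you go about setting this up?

I would run both vessels as independent replicates at 0.05, 0.1, 0.15, 0.2, 0.3 and 0.4 per hour. Low rates best define maintenance, while points near washout tend to distort the fit. Allow one week for setup, three for measurements and two for repeats.

1. Measure the maximum growth rate in flasks of your medium, and keep your highest dilution rate below about 70% of it.
2. Use mineral medium with 2 g/L glucose, sterilised separately, and excess nitrogen and trace elements. Expect roughly 0.8 g/L dry biomass.
3. Work at 300 mL, 30 °C, pH 7 and 1 vvm air, stirring to keep dissolved oxygen above 30%. You will need 15 to 120 mL of feed per hour, or up to 2.9 L per vessel daily. Check flow and working volume by weight, and fit a drip break to prevent growth up the feed line.
4. Grow in batch, then start feeding at 0.1 per hour when oxygen rebounds. Use a different order of rates in each vessel, and repeat the first at the end to check for adaptation.
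5. Wait five volume changes per rate, which takes 100 hours at 0.05. Confirm that optical density is stable within about 5% over another volume change.
6. Measure dry weight in triplicate, collecting effluent on ice to avoid draining the vessel. Filter samples taken directly from the vessel immediately for residual glucose, and measure the feed too. Check for gluconate and 2-ketogluconate, which the analyser misses, and subtract any from the glucose consumed.
7. Calculate specific uptake as dilution rate times glucose consumed per litre, divided by biomass concentration. Plotted against dilution rate, this gives maintenance as the intercept and maximum yield as the reciprocal of the slope. Report confidence intervals, because the intercept will be small.

Confirm glucose limitation early by checking that halving the feed glucose halves the biomass. Wall growth is your likeliest trouble, so inspect daily and restart in a clean vessel from frozen stock if a film appears.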